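When does a neuronal stain stop measuring neurons? In retinal cultures made after an interruption of blood flow, migrating glial cells can carry βIII-tubulin, the marker used for axons, and their area gets booked as nerve regrowth. Any identity marker may acquire extra owners outside the conditions where it was validated.

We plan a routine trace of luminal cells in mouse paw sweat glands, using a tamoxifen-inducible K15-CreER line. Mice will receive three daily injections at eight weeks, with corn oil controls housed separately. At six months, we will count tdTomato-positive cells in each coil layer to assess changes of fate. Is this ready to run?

Not yet. The promoter is our stain, and mature myoepithelial cells could be our glia. If labelled at injection, they would later mimic luminal offspring.

With the related K15-CrePR driver, selectivity appears to fall with age: dosing on postnatal days 5–9 can give luminal-only labelling, while brief adult dosing can mark both layers. Labs differ on this, and our line needs its own test.

1. Pilot induction on days 5–9, at a pup-appropriate dose, beside the adult schedule.
2. About two weeks after dosing, stain for luminal K8 and myoepithelial p63.
3. For each mouse, divide labelled myoepithelial cells by all labelled coil cells.
4. If early induction gives nearly zero, with luminal labelling well above oil controls, use it and age the mice to six months. If neither schedule passes, validate another driver.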